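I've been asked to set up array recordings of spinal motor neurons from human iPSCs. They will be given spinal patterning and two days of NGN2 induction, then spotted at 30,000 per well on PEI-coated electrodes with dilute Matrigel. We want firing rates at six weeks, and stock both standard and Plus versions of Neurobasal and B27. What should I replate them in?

Poor attachment is the usual fear on arrays, but the PEI and Matrigel already address that.

I'm also choosing a medium for cells young enough to be redirected by it. That does harm when the medium's cues point away from the intended fate. Forebrain NGN2 neurons are such a case: even when patterned beforehand, they turn posterior if replated directly into Plus, possibly through retinoids, and so need a retinoid-free first week.

My target, though, is spinal cord. These cells are meant to be posterior, and have no forebrain identity to lose, so the delay is unnecessary. I'll replate straight into Neurobasal Plus/B27 Plus with our normal plating additives and, once the cultures are established, change half the medium every four to five days.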